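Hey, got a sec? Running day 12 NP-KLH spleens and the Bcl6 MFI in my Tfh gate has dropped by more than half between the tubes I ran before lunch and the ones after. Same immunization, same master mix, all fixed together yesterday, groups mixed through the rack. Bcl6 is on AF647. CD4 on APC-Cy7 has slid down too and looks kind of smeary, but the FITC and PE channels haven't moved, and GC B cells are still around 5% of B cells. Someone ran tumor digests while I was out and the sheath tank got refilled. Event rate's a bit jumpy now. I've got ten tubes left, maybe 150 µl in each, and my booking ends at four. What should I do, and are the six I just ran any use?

Stop running samples and keep the ten tubes cold and dark. My best bet is air from the refill or a partial clog from the digests. Both affected dyes use the red laser, and disturbed flow shifts when cells reach it, so the laser delay no longer matches. That would also explain the jumpy event rate.

Work through these, checking with beads after each:

- Check that the sheath tank is sealed and its connectors are seated, bleed the sheath filter, and prime twice with no sample loaded.
- Run cleaning solution or 10% bleach for five to ten minutes, then water for five.
- If flow is steady but red signals remain low, run instrument QC and ask the core to check laser delay and red laser power. Don't raise the voltages to compensate.

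Once the bead peaks are tight and back at their usual position, rerun a leftover morning sample or compensation control at the original settings. If it matches, filter your ten and run them at a low flow rate, watching AF647 against time. If it isn't fixed by about three, rebook. Fixed cells should keep overnight at 4°C, though APC-Cy7 can deteriorate, so check compensation.

The Bcl6 MFIs from those six aren't usable, nor are percentages based on a Bcl6 gate, and I wouldn't rescale them. Frequencies based on unaffected channels are probably fine, as your GC B cell figure suggests. Surface-defined Tfh frequencies may also survive if CD4 still separates cleanly and CXCR5 and PD-1 are off the red laser.

Rerun whatever remains of the six, topping up with a little buffer if needed. If you finish tomorrow or on another cytometer, rerun the morning leftovers too, so the MFIs come from one session. Since your groups were mixed through the rack, losing six should mainly cost you power without biasing the comparison.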